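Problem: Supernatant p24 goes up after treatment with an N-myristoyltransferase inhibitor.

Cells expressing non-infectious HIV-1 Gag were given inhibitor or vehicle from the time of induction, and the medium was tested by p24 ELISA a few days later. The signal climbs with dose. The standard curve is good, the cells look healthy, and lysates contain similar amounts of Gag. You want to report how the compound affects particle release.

Likely cause: The ELISA counts soluble antigen as well as particles. Without myristoylation, Gag fails to assemble but can apparently still leave the cell. In macrophage-like cells, total p24 can reach about three times the vehicle level while particles become undetectable. Dividing the ELISA value by cellular Gag does not help, because it makes blocked budding look more efficient.

Solution: Measure pelleted Gag separately, and base any claim about particles on it.

1. Use a dose that reduces incorporation of a clickable myristate analog without lowering viability. Dying cells also release Gag, and merely doubling a tolerated dose can be toxic.
2. Clear the medium at 3,000 g for 10 minutes. Keep an aliquot for ELISA and label the result "total supernatant p24".
3. Spin the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C.
4. Blot equal proportions of each pellet for Gag, and blot the cell lysates too.
5. Calculate treated divided by matched vehicle for total, pelleted and cellular Gag. A higher total, a lower pellet and steady cellular Gag point to blocked assembly with soluble release.

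If the pellet is empty, spike a treated sample with vehicle supernatant before spinning, which should restore the band. Add 1% NP-40 to a separate vehicle sample before spinning to test whether pelleting depends on membranes. Use proteasome inhibition to test whether degradation explains the loss. By imaging, look for the disappearance of Gag clusters that colocalize with CD81.

Limits: The threefold figure rests on one engineered line and is only a rough guide. Soluble release is an inference and its route is unknown, so confirm it by assaying the layer above the cushion. Supernatant p24 need not rise in infected primary macrophages, where cellular Gag can also fall. Because the inhibitor also affects host proteins, do not assume the same rise for myristoylation-site mutants or other assembly inhibitors.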